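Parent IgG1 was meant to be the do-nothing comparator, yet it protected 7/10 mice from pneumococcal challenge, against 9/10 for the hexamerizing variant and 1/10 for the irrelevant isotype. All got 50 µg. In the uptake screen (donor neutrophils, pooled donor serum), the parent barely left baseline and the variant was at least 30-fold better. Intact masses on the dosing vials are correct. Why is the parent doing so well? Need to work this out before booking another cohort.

Most likely the parent is a working opsonin in mice, and screening in human serum understated it. A wild-type anti-capsular IgG1 can look nearly inactive with human complement yet drive uptake with mouse complement, which narrows the variant's advantage. This may not hold for every antibody, so check your pair in both sera. Pooled human serum also usually contains antipneumococcal antibodies that raise the baseline, and low serum percentages favor a variant that activates complement efficiently.

Next, 50 µg may be enough for both antibodies to protect. That dose gives initial plasma levels in the tens of µg/mL, where even a 30-fold weaker antibody can be sufficient. Human IgG1 engages mouse Fc gamma receptors well, and liver and spleen macrophages clear opsonized pneumococci by routes that a short neutrophil assay misses. Your 7/10 and 9/10 are statistically indistinguishable, so the experiment shows that both protect but cannot rank them. Third, if these antibodies bind capsule, both may agglutinate bacteria, which can protect with little help from the Fc. The correct masses make a vial mix-up unlikely.

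Before booking, titrate material from both dosing vials up to 100 µg/mL against the challenge strain, grown as for infection. Compare uptake and C3 deposition in absorbed human serum and fresh serum from your mouse strain, both at 2.5%, which is usually enough with donor neutrophils. Give each serum its own heat-inactivated control (56°C for 30 minutes), and look for clumping under the microscope. Mouse complement is labile, so keep the serum cold and use it the same day. Compare raw curves, since normalizing to the parent hides its change between sera. If the parent gains activity in mouse serum and heating removes it, that points to complement species. If it becomes active only at higher concentrations in both, dose is the likely explanation. Measure antibody levels in any saved plasma too, since faster clearance of the variant would narrow the difference.

I would make the next cohort a dose titration, with both antibodies at roughly 50, 15, 5 and 1.5 µg and the isotype at the top dose. The variant may well still win, but plan for a much smaller gap than 30-fold. A small pilot using blood bacterial counts at 24 hours will find the informative range with fewer mice than survival would. For a comparator without effector function, add the same antibody with a LALA-PG Fc. If that also protects, agglutination or another effect of binding alone is contributing.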